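A structural biologist might reasonably assume that detergent simply keeps a channel protein dissolved. However, a sensitised mutant calcium channel that rests closed in membranes can appear mostly open when imaged in the detergent CHAPS. The preparation probably nudges it open.

Enzyme researchers place similar trust in phosphate buffer. With the antibiotic-degrading enzyme KPC-2, phosphate competes against the substrate and lowers the apparent efficiency. The two errors run in opposite directions, but each points to a bulk component acting on the protein that it was meant to maintain.

Keep these in mind when booking our patch-clamp rigs.

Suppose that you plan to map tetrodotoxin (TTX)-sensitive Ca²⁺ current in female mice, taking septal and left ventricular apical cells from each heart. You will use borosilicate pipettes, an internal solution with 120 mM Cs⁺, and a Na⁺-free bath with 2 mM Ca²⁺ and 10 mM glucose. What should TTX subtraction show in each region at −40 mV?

The counterpart of the detergent and the phosphate is Cs⁺, whose sheer quantity makes a weak interaction count. Neither example predicts the direction of error, which depends on a fact about Na⁺ channels: they let a little Cs⁺ through. Its outward flow is blocked by TTX and is therefore counted against the inward Ca²⁺ current.

Expect a few pA/pF of inward current in septum and only outward current in apex. Your map would show the apex as lacking a current that it does have.

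We advise replacing Cs⁺ with N-methyl-D-glucamine (NMDG⁺), which cannot pass. Make up 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, and titrate to pH 7.3, allowing for nearly equimolar HCl. Avoid potassium and sodium salts too. Use this for both regions, with at least 10 µM TTX. If a cell still gives an outward difference, dialyse longer and check for drift before averaging.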